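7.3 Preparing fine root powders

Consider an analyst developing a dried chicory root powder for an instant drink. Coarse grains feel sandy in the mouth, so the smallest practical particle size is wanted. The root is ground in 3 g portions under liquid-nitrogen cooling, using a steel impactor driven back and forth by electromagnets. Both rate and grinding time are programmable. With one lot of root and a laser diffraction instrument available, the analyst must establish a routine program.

Particle size in a magnetically driven mill can pass through a minimum at an intermediate impactor rate. Above that rate, counting impacts predicts finer powder when the product is actually getting coarser, by as much as about twofold. Selecting the maximum and extending the run is therefore unreliable, because size can stall and eventually increase. Incomplete strokes and agglomeration of fines are plausible but untested explanations.

The rate is accordingly established before the duration.

1. Set a baseline of 10 per second, with 5 minutes of precooling, four 3-minute cycles and 1 minute of cooling between cycles.
2. Grind separate working loads at 8, 10, 12 and 15 per second, holding everything else constant. Use small intervals near the minimum, where an error of two units may enlarge particles by around half.
3. Compare surface-weighted mean diameters, D[3,2] = 1/Σ(vᵢ/dᵢ), in which vᵢ is the fraction of total volume at diameter dᵢ. Inspect the 90th-percentile diameter, D90, for residual grit.
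4. At the best rate, compare four-cycle programs with 1 to 5 minutes per cycle, and adopt the shortest on the plateau.
5. Verify the selected rate against adjacent rates with independently milled portions.

Where trials are impossible, four 4-minute cycles at 10 per second serve as a default.

A beverage ingredient may tolerate roasting before milling. Treatment at 180 °C for 15 minutes can roughly halve the diameter, but a few minutes more can scorch the root and forfeit part of the benefit. Because color, solubility and composition all change, roasting is unsuitable when native properties matter.

The evidence for these values is confined to one material and one mill, with uncertain loading and replication. The rate comparison must be repeated after any change of material, load or vial, and the settings do not apply to ball or rotor mills.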